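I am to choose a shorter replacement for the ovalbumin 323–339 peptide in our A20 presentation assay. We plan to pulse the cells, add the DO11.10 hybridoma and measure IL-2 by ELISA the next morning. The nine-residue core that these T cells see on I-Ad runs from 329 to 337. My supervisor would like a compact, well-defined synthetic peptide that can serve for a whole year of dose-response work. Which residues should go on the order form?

The main decision is where the peptide starts. With P1 at 329, my instinct is to begin at 327, which is P-2, since that keeps the usual backbone contacts and sheds more of the alternative registers. In this assay, though, that cut costs about sevenfold in potency and a third of the maximal IL-2. Beginning at 328 leaves almost no activity. Beginning at 325 keeps all of it, so I will work as follows.

First, I subtract four from the P1 position: 329 − 4 = 325. The peptide will be 325–337, with an amidated C-terminus. Whether 326 would do as a start is unsettled, so I won't gamble on saving one residue.

Second, I keep 325 through 328 native. Glycines at 325 and 326 bring back the plateau but leave potency three- to fourfold short, which means that at least one of those residues supplies more than length. The flank might steady the peptide on I-Ad or shield it from proteases, but my order doesn't depend on the reason.

Third, I leave valine 327 alone, although it is the P1 anchor of the overlapping 327–335 register. Changing it to serine roughly halves the potency of the glycine-extended peptide. The native 325–337 peptide is fully active with that register intact, and our work doesn't require a single register.

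Fourth, I make no changes to the core. Substitutions intended to improve its anchors can sharply reduce IL-2 from DO11.10, even with the whole flank in place.

Finally, if we ever want something shorter, I will titrate it beside 325–337 on our own hybridoma, with the same C-terminus and terminal chemistry. It must be at least as good in both half-maximal concentration and plateau to replace it.

I am ordering native 325–337 amide.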